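An aptamer, a short nucleic acid made to bind a drug target, can last a day in one human serum and vanish within hours in another. Sera differ in their degrading enzymes, so a useful candidate can be rejected because of the bottle chosen. I take from this reading that a failed screen may reflect where a material came from.

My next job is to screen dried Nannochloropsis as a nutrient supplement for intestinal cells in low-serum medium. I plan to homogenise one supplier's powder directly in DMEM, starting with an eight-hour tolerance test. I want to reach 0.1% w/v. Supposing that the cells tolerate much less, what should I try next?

I would be judging a candidate through one batch, whose unspecified contents could decide the verdict. The alga is my aptamer, and leftovers from cultivation are my serum enzymes, so I might discard a usable species. My interference would arrive on the candidate itself, however, which gives me a chance to remove it.

Dried microalgae can owe much of their toxicity to material that rinses off, possibly medium salts. Before changing species, I'll return to the powder, since filtering lysate won't remove solutes. I'll wash it twice at 10% w/v in isotonic medium, homogenise cold, and retitrate beside unwashed extract. Soluble nutrients may leave too, so I'll test the saved washes at matching doses.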